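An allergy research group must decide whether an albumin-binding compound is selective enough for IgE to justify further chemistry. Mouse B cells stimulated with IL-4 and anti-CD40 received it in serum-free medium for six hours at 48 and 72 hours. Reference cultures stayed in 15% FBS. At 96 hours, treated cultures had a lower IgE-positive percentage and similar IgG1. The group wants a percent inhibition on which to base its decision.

Start with what produces each percentage. Serum glucocorticoids promote IgE switching, so write the reference value as C = U + G, where U is the value after drug-free serum withdrawals and G is the contribution lost through them.

If the compound leaves a fraction f of switching intact, treated cultures give T = fU. Apparent inhibition is therefore:

1 − T/C = 1 − fU/(U + G).

Even an inert compound, with f = 1, scores G/C. For IgG1, G is nearly zero, so that compound also looks selective.

Pulsed vehicle controls remove this bias, but test the compound with its steroid support reduced. To restore that support without protein, add corticosterone during both withdrawals, titrating around 100 ng/mL. If supplemented vehicle cultures give S, the share restored is:

R = (S − U)/(C − U).

Measure all three using cells from each mouse, with matched washes and solvent, and choose R near one. Repeat the compound treatment at that steroid dose to obtain D. Base the decision on 100 × (1 − D/S), calculated for both isotypes. Steroid-free pairs help reveal whether the compound acts by blocking the steroid's contribution.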